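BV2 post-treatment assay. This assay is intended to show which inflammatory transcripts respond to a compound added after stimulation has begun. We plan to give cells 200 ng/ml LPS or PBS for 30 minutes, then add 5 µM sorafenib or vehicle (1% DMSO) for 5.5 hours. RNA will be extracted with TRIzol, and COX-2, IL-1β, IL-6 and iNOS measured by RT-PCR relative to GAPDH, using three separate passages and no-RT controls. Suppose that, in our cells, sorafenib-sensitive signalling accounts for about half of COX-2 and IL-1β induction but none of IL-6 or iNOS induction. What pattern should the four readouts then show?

I first wonder whether the thirty-minute head start lets LPS finish the relevant signalling before sorafenib arrives. NF-κB and MAP kinases activate within minutes, and some COX-2 and IL-1β RNA will already exist. But LPS remains present, and these transcripts depend on continued synthesis and stabilisation over hours. The drug covers more than nine tenths of the stimulation, so the early RNA would have to dominate the six-hour pool to hide its effect. I expect slight attenuation at most.

Next I ask what else sorafenib does. It can impair mitochondria and stress cells at micromolar concentrations, particularly with little serum to bind it. Could that mimic an anti-inflammatory effect? Losing some cells would lower GAPDH along with the targets and largely cancel out. Injury severe enough to halve normalised induction is unlikely at 5 µM for 5.5 hours, and would hardly spare both IL-6 and iNOS. Similar RNA yields and raw GAPDH signals would support that reading.

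Then there is the 1% DMSO, which can itself dampen inflammatory signalling. With the same final concentration in drug and vehicle wells, it would have to nearly abolish induction to spoil the comparison, and I would not expect that against 200 ng/ml LPS. PBS controls for the addition, TRIzol stops all samples alike, and the no-RT controls cover genomic DNA.

So I expect LPS to raise all four transcripts well above the PBS controls. Sorafenib should reduce the induced COX-2 and IL-1β signals to roughly half of those with LPS plus vehicle, perhaps leaving a little more, with both still above baseline. IL-6 and iNOS should remain about as high as with LPS plus vehicle, and sorafenib alone should change little.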